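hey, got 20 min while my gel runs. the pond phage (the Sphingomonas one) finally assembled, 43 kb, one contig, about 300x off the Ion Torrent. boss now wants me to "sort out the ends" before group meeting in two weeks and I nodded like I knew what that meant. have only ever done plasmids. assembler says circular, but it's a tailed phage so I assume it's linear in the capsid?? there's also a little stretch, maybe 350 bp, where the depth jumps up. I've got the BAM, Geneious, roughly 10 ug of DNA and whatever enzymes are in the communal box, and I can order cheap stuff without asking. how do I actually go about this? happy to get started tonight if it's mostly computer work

Your 350 bp stretch is probably a direct terminal repeat. The DNA is linear, as you thought, but has the same sequence at both ends, which the assembler merges into a circle. Your job is to find the first and last bases.

- Tonight, open the BAM in Geneious, with duplicates retained. Look for roughly 600x across that stretch, with many forward reads starting at one base on its left edge and reverse reads starting on its right. PhageTerm is a useful check on your reading.

- Reopen the circle at the left edge and copy the repeat onto the far end, first removing any artificial overlap the assembler left. Treat that repeat length as a likely minimum, since Ion Torrent libraries may miss the outermost bases and still give sharp edges.

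- Order two outward-facing primers in unique sequence, about 150 bp inside each repeat's inner boundary. Send them for Sanger directly on phage DNA, typically around 1 µg per reaction (ask the facility). Traces should stop abruptly at the ends, often with an extra A added by the polymerase (don't count it). Either end could be roughly 75 bp beyond your prediction, possibly more, so take the final ends and repeat length from the traces.

- Meanwhile, digest 500 ng with an enzyme predicted to give distinct end fragments, and compare against the linear and circular maps.

If the edges are fuzzy, check for cohesive ends by heating a digest to 80 °C, then chilling half and slowly cooling half. Two bands joining on slow cooling indicates cos ends, while a persistent faint extra band suggests headful packaging. Two weeks is enough.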